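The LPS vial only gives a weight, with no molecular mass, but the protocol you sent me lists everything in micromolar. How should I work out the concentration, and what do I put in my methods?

Prepare the LPS by weight and report it in µg/mL. It is a mixture of molecules of different sizes, so any molarity is only nominal.

1. Check whether the protocol or its source states an assumed molecular mass, and use that if your LPS is the same type. Otherwise, common working figures are 10,000 g/mol for smooth LPS (reported values often span 10,000–20,000), about 4,000 for Ra LPS and about 2,300 for Re LPS. The strain or serotype on the label should identify the type.
2. Multiply the concentration in µM by the molecular mass in kDa to get µg/mL. At 10 kDa, 1 µM is 10 µg/mL.
3. Add endotoxin-free water directly to the vial to give 1 mg/mL, nominally 100 µM at 10 kDa. Vortex thoroughly, sonicate briefly and freeze single-use aliquots at −20 °C.

If this is for a probe displacement assay, titrate the LPS once against your probe and choose the lowest concentration giving nearly full quenching. That matters more than matching the nominal molarity.

For the methods, you could write: "LPS from [species, strain or serotype; supplier, lot] was used at [X] µg/mL (nominally [Y] µM, assuming an average molecular mass of [Z] kDa)."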